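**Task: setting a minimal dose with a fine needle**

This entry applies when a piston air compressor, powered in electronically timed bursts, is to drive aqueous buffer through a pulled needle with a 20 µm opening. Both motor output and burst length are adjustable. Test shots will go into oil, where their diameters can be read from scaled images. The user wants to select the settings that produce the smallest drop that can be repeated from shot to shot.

The usual first move is to cut the motor output. Do not assume that this lowers the minimum. On a diaphragm pump with a tip around 110 µm, reduced pressure demands longer bursts and roughly doubles the smallest repeatable drop. There, full pressure for 10 ms or less gives about 25 nL. Neither that volume nor the advantage of full pressure is established for other pumps or much finer needles, so test your own.

1. Take maximum working pressure and 10 ms as a trial starting point.
2. Image replicate shots, and convert the diameters of round, unbroken drops with V = πd³/6.
3. Change burst length alone to find the shortest and longest stable bursts.
4. Repeat at lower pressure with the same needle and buffer. Find its stable range separately, because a single shared duration will not reveal each pressure's minimum.
5. Fit volume against duration within each range, and verify the candidate settings with new drops.

Use maximum pressure and its shortest stable burst if that gives the smaller drop. Otherwise, use the setting that meets your dose with less scatter.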